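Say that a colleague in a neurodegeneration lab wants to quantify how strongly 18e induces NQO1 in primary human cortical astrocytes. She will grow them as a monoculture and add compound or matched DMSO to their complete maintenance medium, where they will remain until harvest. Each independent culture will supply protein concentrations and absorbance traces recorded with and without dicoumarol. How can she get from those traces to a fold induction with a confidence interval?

The astrocytes remain alone in maintenance medium, and that makes matched vehicle wells the right reference. A hidden rise in basal NQO1 occurs when such cells enter LUHMES neuronal medium made with Advanced DMEM/F12, in which LUHMES co-cultures also show little or no induction. Her cells never enter it, and 18e induces NQO1 under the conditions she has chosen. The ordinary calculation applies, and it can be derived in five steps.

1. Start with the trace. Over its linear portion, the magnitude of the slope is the sum of NQO1 activity and background reactions. Write this as s = kpa + b, where p is the protein loaded, a is NQO1 specific activity, k converts activity to absorbance change, and b is background.

2. Remove the background. Dicoumarol inhibits NQO1, so the paired inhibited reaction estimates b. Subtracting its slope leaves d = kpa.

3. Correct for loading. Dividing by protein gives q = d/p = ka. Average q across technical replicates, leaving one treated value and one vehicle value per independent culture.

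4. Form the ratio. Both samples are read with the same reagents, volume and instrument, so k cancels:

   R = q(18e) / q(DMSO) = a(18e) / a(DMSO).

   R is therefore the fold change in specific activity, and no extinction coefficient is needed.

5. Combine the cultures. Ratios are multiplicative, so take y = ln R for each of the n cultures. With mean m and standard deviation SD, the estimated induction is exp(m). Its 95% confidence interval is exp(m ± t × SD/√n), where t is the two-sided critical value for n − 1 degrees of freedom.

She should run the experiment as designed and report this geometric mean with its interval. An interval wholly above 1 supports induction by 18e in her astrocytes.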